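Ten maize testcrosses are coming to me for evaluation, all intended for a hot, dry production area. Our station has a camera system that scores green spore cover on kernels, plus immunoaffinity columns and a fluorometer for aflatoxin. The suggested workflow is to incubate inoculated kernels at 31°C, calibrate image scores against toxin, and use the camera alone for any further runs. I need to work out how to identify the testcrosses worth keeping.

Two things need changing, and the temperature comes first. A good result at 31°C doesn't tell me that an entry will resist at 35°C, where toxin can climb to a susceptible landrace's level. The second is the camera. Sporulation can remain low throughout that climb, so a calibration made at 31°C could pass a badly contaminated sample from a warmer run. This behavior is established only for a single Tabloncillo accession paired with a single isolate. My testcrosses may or may not share it, and another set of flasks will let me see.

I'll start by sorting out cracked kernels and confirming that the seed is viable. A susceptible check joins the ten entries. All of them go to 25% moisture and receive about 350,000 spores per gram of the station's local toxigenic isolate, under our normal containment. I'll prepare six 10 g flasks per entry and divide them equally between 31°C and 35°C.

On day five I can take photographs for the record, but all 66 flasks must be extracted, cleaned up on columns and read in the fluorometer. I'll look at the check first, because low readings mean little unless it is high. After that, I'll see how far each testcross has moved from its cooler value and how close it has come to the check.

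For the best entries, I'll set up a separate comparison of whole and wounded kernels at 31°C. The wound is a cut over the embryo, about 1 mm deep and 2 mm long, which can remove resistance without killing the seed. Its bearing on real harvest damage has yet to be worked out.

My rule will be to keep a testcross if its unwounded kernels give low toxin readings at 35°C against a high check. If its toxin surges toward the check's, I won't count it as resistant, however clean the photograph looks.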